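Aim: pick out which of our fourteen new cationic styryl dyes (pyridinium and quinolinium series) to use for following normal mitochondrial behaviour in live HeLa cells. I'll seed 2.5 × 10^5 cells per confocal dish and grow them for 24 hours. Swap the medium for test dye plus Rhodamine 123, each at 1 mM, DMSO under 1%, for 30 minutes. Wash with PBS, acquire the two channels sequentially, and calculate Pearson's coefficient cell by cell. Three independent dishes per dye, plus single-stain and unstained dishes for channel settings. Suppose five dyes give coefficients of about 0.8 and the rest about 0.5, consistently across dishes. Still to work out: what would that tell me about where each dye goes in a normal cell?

The main concern is what the cells experience during staining. Rhodamine 123 is normally used at roughly 0.1–10 µM, so 1 mM is at least a hundred times higher. Lipophilic cations are further concentrated in mitochondria, by roughly a hundred- to a thousandfold, through the membrane potential. At high loads Rhodamine 123 inhibits ATP synthesis, and such cations can depolarise and swell mitochondria. Even if the new dyes were harmless, the reference alone would probably disturb the cells within 30 minutes, and washing would not reliably restore them.

The overload also undermines the comparison. Rhodamine 123 self-quenches where it is concentrated and spreads elsewhere as the potential falls, while styryl dyes in excess can stain other membranes and nucleolar RNA. A coefficient of 0.8 could therefore reflect two dyes sharing a broad distribution in injured cells. A coefficient of 0.5 could come from a good mitochondrial probe that has overflowed its target or displaced the reference. Agreement between dishes would only show that these effects are reproducible, and single-stain controls at the same dose would share the problem.

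The result would thus not establish where any dye goes in a normal cell, nor justify choosing the five and discarding the nine. The screen should be repeated with each dye titrated over roughly 0.05–5 µM and Rhodamine 123 at about 0.5–1 µM, or against a spectrally separate mitochondrial fluorescent protein. The best candidates will colocalise at the lowest usable dose while preserving tubular, moving mitochondria and membrane potential throughout the intended imaging period.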